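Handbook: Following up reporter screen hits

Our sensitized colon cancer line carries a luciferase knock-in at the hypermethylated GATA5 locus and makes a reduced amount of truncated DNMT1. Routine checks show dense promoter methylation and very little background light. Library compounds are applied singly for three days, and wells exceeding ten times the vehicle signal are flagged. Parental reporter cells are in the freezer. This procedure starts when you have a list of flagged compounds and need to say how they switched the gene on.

1. Record whether the DNMT1 allele removes interaction regions as well as lowering abundance. DNMT1 helps bring HDAC1/2, EZH2 and LSD1 to chromatin, so cells can pass our methylation and background checks while their silencing is already weakened.

2. Treat expression and methylation as separate outcomes. Inhibitors of EZH2, EED or class I HDACs can cross a tenfold threshold in this kind of line without demethylating anything. Their weak activity in ordinary cells is a poor guide here. Expect DNMT1 inhibitors to induce more strongly still and to lower methylation.

3. Thaw the parental cells and titrate a DNMT1 inhibitor, an EZH2 inhibitor and a class I HDAC inhibitor individually in both lines. Start around 1 µM tazemetostat and 300 nM mocetinostat for 72 hours. Calculate treated signal divided by vehicle signal within each line, because fold changes depend on locus and reporter background.

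4. Bisulfite-sequence the promoter from treated and vehicle cultures before describing any hit as hypomethylating. This is the most important step, since both mechanisms produce light. Induction with retained methylation points toward chromatin-mediated derepression.

5. Test that assignment by qPCR of several methylated genes and by promoter ChIP. These show whether the effect extends beyond the reporter and whether histone marks agree. EZH2 inhibition should deplete H3K27me3, and HDAC inhibition should increase H3K27ac, with larger shifts in the hypomorph.

6. Consider a UHRF1-hypomorphic counterscreen if only demethylating compounds are wanted. Such cells respond much less to histone-directed inhibitors, which helps filter them out.

7. State the limits in your report. Support for this behavior comes from one cell background and one truncated allele, and it should not be extended to cells with intact DNMT1. Lost scaffolding is the proposed cause, and re-expressing full-length DNMT1 would test it.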